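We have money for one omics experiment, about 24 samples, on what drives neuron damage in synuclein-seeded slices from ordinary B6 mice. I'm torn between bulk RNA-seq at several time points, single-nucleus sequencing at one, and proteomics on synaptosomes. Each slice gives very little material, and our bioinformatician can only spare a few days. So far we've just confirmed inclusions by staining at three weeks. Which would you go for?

I'd go for bulk RNA-seq over time. It needs little tissue, a standard analysis fits into a few days, and early changes are better candidates for drivers than late ones.

Before spending the money, though, check that neurons are actually being damaged, because wild-type slices can carry inclusions with little loss. Run a pilot at about two, three, five and seven weeks with pS129, neuronal counts and a synaptic marker. Freeze sister slices at each point so you can sequence from the same preparations.

Then use three time points, fibrils versus monomer, and four independent preparations, giving 24 samples. Aim for early inclusions, just before damage and the onset of damage. Pool three or four slices per sample, splitting each preparation across all conditions. Test a low-input extraction first, aiming for RIN above 7, and request about 30 million reads per sample in one library batch. Check the fibrils for endotoxin, which could otherwise dominate the result.

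Analyze in DESeq2 with preparation as a blocking factor, and check cell-type markers, since gliosis or neuron loss can mimic regulation. If the pilot shows no damage, strengthen the model first.

Single-nucleus sequencing would be better if very few neurons are affected, but needs weeks of analysis. Synaptosome proteomics suits confirmed early synapse loss, provided you can pool much more tissue.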